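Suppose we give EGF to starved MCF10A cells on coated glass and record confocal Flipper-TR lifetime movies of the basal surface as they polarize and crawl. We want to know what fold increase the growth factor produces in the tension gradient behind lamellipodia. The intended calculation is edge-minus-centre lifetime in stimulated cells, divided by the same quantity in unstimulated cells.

Write lifetime at distance d inward as τ(d) = baseline + g(d) + r(d). Here g is the protrusion gradient, spanning upwards of 10 µm, and r is a 1–2 µm rim present even without protrusion. Edge minus centre gives roughly g(0) + r(0), so the rim contaminates both halves of your ratio. Past the rim, r vanishes and the slope belongs to g.

Therefore, plot protruding and retracting profiles. If both show rims and only the former continues falling, try fitting 3–12 µm, adapting that range to the plots. Compare those slopes with and without EGF.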